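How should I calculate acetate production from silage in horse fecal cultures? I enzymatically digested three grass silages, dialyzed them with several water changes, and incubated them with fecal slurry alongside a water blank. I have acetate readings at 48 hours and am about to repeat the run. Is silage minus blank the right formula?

That works only if they start at practically the same concentration. Silage already contains acetate, and even thorough dialysis may leave some, so a bottle can finish above the blank despite losing acetate.

In your repeat, sample every bottle immediately after adding slurry, spin the samples down and freeze the supernatants. Calculate (silage final − silage initial) − (blank final − blank initial), using each bottle's own readings. This gives the silage's effect on net production. Evidence for carryover is sparse, but those initial readings will settle whether your silages have it.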